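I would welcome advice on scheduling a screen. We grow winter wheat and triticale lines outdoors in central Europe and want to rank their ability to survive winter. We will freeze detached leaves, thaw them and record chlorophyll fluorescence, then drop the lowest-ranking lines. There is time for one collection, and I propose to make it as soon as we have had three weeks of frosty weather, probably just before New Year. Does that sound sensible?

Move the collection to mid or late February. Leaves taken in December or January mostly predict survival weakly or not at all, even after considerable frost, so you would risk dropping hardy lines. If natural freezing only gradually brings photosynthetic membranes to the whole plant's tolerance, that would account for the delay.

Expect February correlations with survival of roughly 0.4 to 0.8. Tidy relationships among the fluorescence parameters cannot certify an earlier run. Book the freezer for late February, and use that ranking to drop the clearly poor lines.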